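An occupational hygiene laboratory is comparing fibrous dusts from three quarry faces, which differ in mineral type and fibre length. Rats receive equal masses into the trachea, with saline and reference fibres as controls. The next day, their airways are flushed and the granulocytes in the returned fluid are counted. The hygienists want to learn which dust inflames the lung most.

Divide the lung into regions, each holding n granulocytes and surrendering a share p to the fluid. The inflammation of interest is Σn, but the measurement is Σ(p × n).

Long fibres can congest and thicken the very regions where n is greatest, plausibly reducing p there. The measured sum can then shrink while the true sum grows, swapping two dusts. Normal fluid return does not exclude this, since cells can remain within tissue.

Because p is unknown, we need an observation independent of flushing. Assign extra rats to every group, with the same dose and interval, and fix their unflushed lungs with 10% formalin. Since n varies from place to place, take 4 μm sections from each lobe. Stain with haematoxylin and eosin, conceal identities, and rate infiltrates, early granulomas and wall thickening on an agreed scale.

Matching ratings and counts support an order. Severe lesions with few recovered cells suggest low p, so leave that dust tied or undecided. Only two low readouts indicate weak inflammation. Support comes from sparse mouse data and the mechanism is unproven, so check whether your long reference fibre registers on both.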